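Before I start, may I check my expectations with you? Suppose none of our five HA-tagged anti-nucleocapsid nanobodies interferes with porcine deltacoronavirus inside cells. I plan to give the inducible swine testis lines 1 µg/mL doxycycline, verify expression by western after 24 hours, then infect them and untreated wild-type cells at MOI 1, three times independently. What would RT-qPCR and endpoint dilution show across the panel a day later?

I'd expect all five lines to look like wild type, with similar viral RNA levels and infectious titres. The westerns should show the HA-tagged nanobodies, but if none interferes, replication proceeds normally regardless.

Now, only the nanobody lines get doxycycline, so could that lower their yield? It would need to inhibit the virus or slow the cells appreciably, and 1 µg/mL for about two days is a routine, well-tolerated exposure, so I doubt it would register. Endpoint dilution itself scatters by roughly two- to threefold. So I'd expect overlapping values across your three runs, perhaps with small differences between lines, but no substantial, reproducible drop in either assay.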